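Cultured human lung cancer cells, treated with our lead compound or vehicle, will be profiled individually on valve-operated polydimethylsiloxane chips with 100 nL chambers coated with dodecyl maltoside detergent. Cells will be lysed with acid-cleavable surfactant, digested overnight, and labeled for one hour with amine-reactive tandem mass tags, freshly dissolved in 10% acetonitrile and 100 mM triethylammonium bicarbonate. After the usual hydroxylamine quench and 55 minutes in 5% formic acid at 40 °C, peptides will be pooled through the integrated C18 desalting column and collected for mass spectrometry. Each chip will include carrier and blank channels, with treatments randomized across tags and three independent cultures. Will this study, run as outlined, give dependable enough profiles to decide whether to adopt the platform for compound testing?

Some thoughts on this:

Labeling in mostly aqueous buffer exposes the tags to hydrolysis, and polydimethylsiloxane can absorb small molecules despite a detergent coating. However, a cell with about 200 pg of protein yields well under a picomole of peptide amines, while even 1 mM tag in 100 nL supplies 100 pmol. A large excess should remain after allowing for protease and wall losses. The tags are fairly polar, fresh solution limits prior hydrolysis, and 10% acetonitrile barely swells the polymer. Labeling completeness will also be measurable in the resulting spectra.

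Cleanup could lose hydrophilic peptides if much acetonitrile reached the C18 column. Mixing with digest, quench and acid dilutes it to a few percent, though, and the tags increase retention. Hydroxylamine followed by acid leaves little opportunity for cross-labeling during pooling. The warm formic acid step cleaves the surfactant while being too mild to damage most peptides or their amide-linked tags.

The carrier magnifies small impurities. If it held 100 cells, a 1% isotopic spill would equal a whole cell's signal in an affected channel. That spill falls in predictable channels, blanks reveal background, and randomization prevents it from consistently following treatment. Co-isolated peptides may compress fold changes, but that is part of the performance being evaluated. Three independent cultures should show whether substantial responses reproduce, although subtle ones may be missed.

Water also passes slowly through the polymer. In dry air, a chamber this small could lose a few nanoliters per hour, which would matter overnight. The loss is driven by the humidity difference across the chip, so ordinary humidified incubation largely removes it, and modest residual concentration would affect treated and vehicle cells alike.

So far I have judged the quench and acid by what they do to peptides. The usual quench comes from tube protocols, however, and here the vessel is a silicone chip with narrow channels. Does the sequence transfer?

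The listed conditions would not let anyone predict the answer, which was found experimentally. Hydroxylamine followed by formic acid can produce bubbles and darken polydimethylsiloxane channels. The evidence is thin and qualitative, and the cause is unproven, but a bubble in 100 nL could displace sample or obstruct pooling. Randomizing tags would not recover those cells. Tris also consumes leftover tag and avoids the trouble, even with bicarbonate present.

I would not run it as outlined. Quench with about 50 mM Tris at pH 8 for one hour with shaking, then acidify as planned. Keep the chips humidified during digestion, and first pass the reagents through a blank chip to confirm that the chambers stay clear. With that substitution, I think the study is reasonably likely to support an adoption decision.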